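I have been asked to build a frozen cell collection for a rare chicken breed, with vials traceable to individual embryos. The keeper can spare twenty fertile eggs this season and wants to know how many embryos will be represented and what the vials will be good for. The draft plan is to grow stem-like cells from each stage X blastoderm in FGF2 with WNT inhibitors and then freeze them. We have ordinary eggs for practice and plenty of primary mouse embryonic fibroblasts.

I can only bank embryos that give colonies, so derivation sets the size of this collection. Using our primary fibroblasts would be convenient, but chicken cells mostly differentiate on them in this medium. Twenty eggs might leave me two cultures. With STO feeders I should keep most, so I will order STO before accepting any eggs. Doubling up inhibitors would not save the primary feeders.

I will inactivate the STO for two hours in 10 µg/mL mitomycin C, wash, and plate on 0.1% gelatin a day ahead. Each area pellucida gets its own well with IWR-1 plus XAV-939 and just 4 ng/mL FGF2, since high doses hurt passaging. I will feed daily and transfer to fresh STO on day two or three.

Support across breeds is lacking, so I cannot promise twenty. I will rehearse on ordinary eggs to check the feeder batch and inhibitor doses.

These cultures fade after several passages, so I must freeze early and thaw a test vial. I also need to tell the keeper that banked cells are no proof that we could restore the flock.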